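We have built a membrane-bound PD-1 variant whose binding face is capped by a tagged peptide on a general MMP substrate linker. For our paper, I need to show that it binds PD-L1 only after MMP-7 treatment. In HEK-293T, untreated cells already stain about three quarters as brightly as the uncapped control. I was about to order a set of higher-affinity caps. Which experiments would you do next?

Hold the order, because your cap may be getting cut off. HEK-293T has its own MMP-2, -11, -15, -16 and -17 and can switch on a construct like yours almost entirely. Not every lab sees this, so test an equally long 3C linker. Buy new caps only if that version also binds untreated.

If it stays dark, borrow or make a knockout of all five genes. Use Cas9 electroporation with three guides each, single-cell sorting and sequencing of every locus, allowing several weeks or longer. Confirm normal production of uncapped PD-1. Then transfect near 70% confluence, move to Opti-MEM at 24 hours, and collect at 48.

With signals normalized to expression, (untreated − mock)/(uncapped − mock) should fall to the 3C level, while MMP-7 should restore roughly full binding. A western should show no lower, tagless band before digestion. These checks matter because the supporting evidence is slim.

Marimastat is a stopgap that leaves some activity. Titrate it from transfection, use the lowest nontoxic dose on the plateau, and remove it just before a short digest.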